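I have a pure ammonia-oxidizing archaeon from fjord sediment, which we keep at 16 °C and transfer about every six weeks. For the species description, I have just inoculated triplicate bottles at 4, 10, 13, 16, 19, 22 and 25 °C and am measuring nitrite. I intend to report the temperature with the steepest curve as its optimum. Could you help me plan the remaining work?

Carry the fastest temperature, its neighbors and your 16 °C control through at least three passages before naming an optimum. A cold-adapted strain can start fastest at a temperature it cannot sustain, and may keep slowing beyond passage two.

Always transfer at the same nitrite concentration and dilution. Plot each exponential slope of ln(nitrite) versus time against passage number. Reject temperatures where rate or final nitrite keeps falling relative to the control, extend unclear series, and report the fastest stable temperature. Allow about a year for your coldest bottles.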